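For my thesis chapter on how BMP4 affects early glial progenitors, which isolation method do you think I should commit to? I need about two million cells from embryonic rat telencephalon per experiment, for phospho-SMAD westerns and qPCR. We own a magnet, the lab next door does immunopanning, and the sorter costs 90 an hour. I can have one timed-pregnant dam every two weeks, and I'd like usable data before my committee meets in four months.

I'd commit to magnetic beads, depleting PSA-NCAM-positive cells and then selecting for A2B5, followed by a week of culture. You own the magnet, a prep takes about three hours, and with eight litters at most you need something quick to learn.

Use E15. Even then, most selected cells from dorsal telencephalon are neurons, which panning or sorting on these markers would also collect. Grow for about seven days on fibronectin/laminin in serum-free DMEM/F12 with N2 and 10 ng/ml FGF2, passaging twice. The neurons attach and survive poorly, so they drop out. Keep that interval fixed because FGF2 can shift progenitor identity. Spend the first litter checking yield and staining for A2B5, nestin and βIII-tubulin before and after culture, adding a passage if neurons persist.

Pool each litter as one biological replicate. Start with BMP4 at 10 to 20 ng/ml in serum-free medium, harvesting at 30 to 60 minutes for phospho-SMAD1/5/9 (with phosphatase inhibitors) and at 6 and 24 hours for qPCR. Id1 is a good positive control. Two pilots and four replicates take three months, leaving one spare.

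Immunopanning is the fallback if A2B5 purity or viability is still poor after two litters, since it's gentle and you have teachers next door. I'd pay for sorting only if you need a subset defined by several markers.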